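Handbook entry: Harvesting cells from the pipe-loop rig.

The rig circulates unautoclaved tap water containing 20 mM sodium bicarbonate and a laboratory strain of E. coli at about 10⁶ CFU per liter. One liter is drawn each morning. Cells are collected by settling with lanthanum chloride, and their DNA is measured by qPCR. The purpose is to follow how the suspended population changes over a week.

Lanthanum capture appears to depend on alkalinity, and can fail in plain, unautoclaved tap water unless bicarbonate is added first. The rig water already contains 20 mM, so the usual procedure applies without a supplement.

1. Add lanthanum chloride to 0.2 mM to form flocs.
2. Mix for 20 minutes so that cells meet the flocs.
3. Leave for 60 minutes so that they settle.
4. Remove the upper 900 mL gently to avoid losing sediment.
5. Homogenize the remainder so that the portion extracted for qPCR is representative.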